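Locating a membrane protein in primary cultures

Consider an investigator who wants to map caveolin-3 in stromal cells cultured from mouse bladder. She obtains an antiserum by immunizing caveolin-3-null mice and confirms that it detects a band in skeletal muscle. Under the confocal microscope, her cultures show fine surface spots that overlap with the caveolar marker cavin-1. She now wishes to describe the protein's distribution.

Such spots form wherever antibodies find something to bind. Immunization can overcome tolerance, so this serum may recognize caveolin-1 or caveolin-2 even though the donor mice expressed both. In cells poor in caveolin-3, these relatives could produce the entire caveolar pattern.

The investigator should therefore first quantify all three caveolins in her own cultures, blotting them alongside muscle and purified standards. She should then compare identically stained wild-type, caveolin-3-null and paralog-depleted cultures. Only signal lost with caveolin-3 supports its localization. If caveolin-3 is undetectable and a recognized relative is plentiful, the spots may well represent that relative.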